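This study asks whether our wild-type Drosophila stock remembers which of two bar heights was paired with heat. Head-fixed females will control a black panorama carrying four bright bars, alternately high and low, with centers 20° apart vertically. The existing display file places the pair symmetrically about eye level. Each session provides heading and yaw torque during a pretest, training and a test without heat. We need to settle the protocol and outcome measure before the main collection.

The starting layout will be shifted upward to a mean elevation of +10°, placing bar centers at 0° and +20°. Against black, a layout centered at or below eye level can yield negligible memory in flies capable of learning. Heads will be measured and leveled with the clamp in its rig orientation, because frontal retinal elevation is approximately display elevation minus upward head pitch.

The primary outcome will be the heat-off preference index, (safe time − punished time)/total time. Because +10° is a starting value from one strain and apparatus, independent pilot groups will cover mean elevations from −20° to +30° at 10° intervals. We will compare them with a Kruskal-Wallis test and verify the selected position in a fresh cohort.

If memory is weak, we will recheck geometry first. We will then Fourier-transform the pretest heading histogram and compute 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. Values near one suggest no spontaneous preference. Neither discrimination nor training avoidance will justify a layout, since both can persist where memory fails.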